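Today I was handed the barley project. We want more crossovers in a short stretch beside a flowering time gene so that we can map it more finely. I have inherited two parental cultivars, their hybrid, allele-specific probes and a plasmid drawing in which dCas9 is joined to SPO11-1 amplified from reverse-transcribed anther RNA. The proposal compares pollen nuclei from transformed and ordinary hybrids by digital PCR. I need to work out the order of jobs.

Reverse-transcribed RNA means that this insert will lack introns. In rice, a genomic fusion can restore mutant fertility where a cDNA fusion under the same promoter fails. The reason is unsettled, and barley needs its own test, but I will start from genomic DNA.

First I need evidence of function, which a correct reading frame or a fertile wild-type transformant cannot give me. I will obtain spo11-1 null heterozygotes, transform material from their offspring and compare seed set in homozygous mutant regenerants with dCas9-only controls. I must check anthers for intact fusion, since released SPO11-1 could also rescue.

Next I will screen hybrid events for full-length protein, each guide separately and target binding by ChIP-qPCR. Good events could be as rare as one in a hundred, and binding alone won't prove activity.

Then I will run sorted nuclei from the test hybrid, the wild-type hybrid and mixed parental pollen together. Every recombinant in the mixture is false, and a few per thousand could equal my signal. I will drop probes that separate alleles poorly, load 1,000–2,000 nuclei per 26,000-partition well and provisionally budget on genotyping a fifth.

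Each rate will be recombinants divided by genotyped nuclei. My fold change is (test − background)/(control − background), because leaving background in pulls the ratio toward one. I will report the raw ratio too, and propagate uncertainty from all three counts, since the corrected denominator will be small.

Finally, I will retest progeny still heterozygous across the region, including siblings with the fusion but no guides, and verify the baseline in F2 plants at two meioses each.

Even a working fusion may do nothing here. Support in rice is slight, labs disagree, and expression and locus effects remain entangled, so I will promise no increase until those progeny confirm it.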